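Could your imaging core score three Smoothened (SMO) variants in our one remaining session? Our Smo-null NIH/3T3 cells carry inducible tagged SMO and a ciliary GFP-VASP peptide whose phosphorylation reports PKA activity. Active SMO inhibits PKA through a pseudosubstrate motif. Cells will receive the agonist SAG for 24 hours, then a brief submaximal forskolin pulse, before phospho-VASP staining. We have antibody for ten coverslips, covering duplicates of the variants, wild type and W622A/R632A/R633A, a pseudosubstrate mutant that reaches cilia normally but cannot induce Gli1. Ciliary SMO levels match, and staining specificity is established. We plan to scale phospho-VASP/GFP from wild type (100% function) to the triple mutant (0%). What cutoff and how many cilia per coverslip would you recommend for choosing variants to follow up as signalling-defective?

The proposed score is a variant's position between two phospho-VASP/GFP values. It measures signalling function only if wild type and the triple mutant give different values, and if that difference tracks the ability to induce Gli1.

Unequal ciliary delivery and nonspecific staining could distort the ratio, but both have been excluded. Forskolin could overwhelm inhibition, although a brief submaximal pulse makes that less likely. The remaining question is whether SMO can lower reporter phosphorylation without its pseudosubstrate motif.

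Reporter phosphorylation reflects cAMP production, PKA activation and opposing phosphatases, as well as direct inhibition of the kinase. From established Hedgehog biology, active SMO can couple to inhibitory G proteins and promotes ciliary exit of GPR161, a receptor that raises cAMP. Neither route is known from the stated facts to be disabled in the triple mutant. After 24 hours of SAG, either could blunt the response to submaximal forskolin.

The triple mutant could therefore fail to induce Gli1 while suppressing phospho-VASP much like wild type, although findings on this point vary between laboratories. Its position at 0% is an assumption borrowed from a different readout. If the anchors overlap, the scale divides by noise, and a variant with a genuine pseudosubstrate defect looks normal. This is a substantial risk rather than a certainty. The ten planned coverslips could not explain such an overlap, because none shows phosphorylation without SMO activation. Counting more cilia would not help.

No cutoff is defensible yet. The three variants should be selected for follow-up by SAG-induced Gli1 qPCR alongside wild type and the triple mutant, which needs neither the antibody nor the microscope.

The session is best spent on duplicates of wild type with SAG, wild type without SAG and the triple mutant with SAG, plus one exploratory SAG coverslip per variant and one triple mutant without SAG, all receiving forskolin. About 50 cilia per coverslip is a reasonable working target, with the coverslip as the replicate. Variant images should be interpreted as pseudosubstrate function only if the triple mutant clearly loses the suppression seen in wild type.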